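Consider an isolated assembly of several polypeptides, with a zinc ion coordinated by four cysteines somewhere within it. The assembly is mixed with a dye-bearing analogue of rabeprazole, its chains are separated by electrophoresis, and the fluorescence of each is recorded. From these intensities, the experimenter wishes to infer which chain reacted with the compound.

Add N-ethylmaleimide (NEM) before or alongside the probe, and keep labelling to minutes. This follows from the adduct being an exchangeable disulfide.

In a simple model, the fraction of adduct still at its original site after time t is exp(−kSt), where S is the effective free-thiol concentration and k is the exchange rate constant. The remainder is released or transferred, possibly to another chain. A final quench stops further exchange but restores nothing, so both S and t must be small during labelling.

NEM lowers S by capping surface cysteines. It must stay present because zinc loss exposes new thiols. Capture survives because coordinated cysteines mostly resist alkylation, while the probe apparently activates and conjugates at the metal.

Accordingly, treat reductant-free, chelator-free protein with 20 mM fresh NEM for 10 minutes at room temperature. Add half a volume of 3 µM fluorescent probe, then non-reducing sample buffer after 2.5 minutes.

The argument fails for free-cysteine targets and easily alkylated zinc sites. The size of the gain is poorly established, so compare 0, 1, 10 and 50 mM NEM, taking the lowest that gives selective, sharp bands.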